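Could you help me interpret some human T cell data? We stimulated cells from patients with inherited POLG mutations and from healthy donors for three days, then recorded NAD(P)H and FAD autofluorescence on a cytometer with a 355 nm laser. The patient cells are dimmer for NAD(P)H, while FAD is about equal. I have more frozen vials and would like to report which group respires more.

Those readings cannot settle it yet. Acute respiratory inhibition raises NADH, so dim cells look like strong respirers. However, activated mouse B cells with defective mitochondrial DNA replication keep near-resting NAD(P)H and have a higher FAD/(NAD(P)H+FAD) ratio while respiring less. Findings differ between labs, and human T cells could go either way, so test yours.

1. Prepare resting and stimulated cells from every donor, and gate matching subsets. This shows whether patients lack an activation-induced gain in NAD(P)H.
2. Equilibrate aliquots with and without glucose for 45–60 minutes, because glycolytic compensation can alter the difference.
3. At constant temperature, record median NAD(P)H at 450/50 and FAD at 560/40. Report both with the ratio.
4. Add oligomycin, titrated around 10 µM, and read to a plateau. This is the most informative step, since respiring cells gain NAD(P)H and deficient cells hardly change.
5. Check that about 5 µM FCCP reverses the rise in healthy cells.

A high ratio with a flat response points to impaired respiration. Measure oxygen consumption before reporting a ranking.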